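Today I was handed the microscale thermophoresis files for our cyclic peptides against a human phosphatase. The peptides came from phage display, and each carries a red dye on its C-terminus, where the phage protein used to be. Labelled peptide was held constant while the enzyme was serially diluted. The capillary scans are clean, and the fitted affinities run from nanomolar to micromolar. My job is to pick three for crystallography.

What was actually in those capillaries? Every fit describes a peptide joined to a linker and a dye. The attachment point looks safe because phage sat there, but a dye has different chemistry and could obstruct binding or alter the ring's shape. Multiple copies on each phage might also have concealed a cost of attaching anything. My apparent worst binder could therefore be my best.

The essential purchase is an unlabelled batch of every hit, including the weak ones. I will flow a concentration series of each over immobilised phosphatase, obtain Kd by surface plasmon resonance, and choose the three from those values. Until then, the micromolar hits stay marked as unresolved, particularly any without relatives.

If funds allow, I will also run N-terminally labelled versions, keeping the short spacer and everything else the same. A gap between positions well beyond replicate scatter would suggest interference. Evidence for this problem is sparse and does not establish a generally better end, so for future thermophoresis I will use whichever conjugate comes within a few-fold of its unlabelled Kd.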